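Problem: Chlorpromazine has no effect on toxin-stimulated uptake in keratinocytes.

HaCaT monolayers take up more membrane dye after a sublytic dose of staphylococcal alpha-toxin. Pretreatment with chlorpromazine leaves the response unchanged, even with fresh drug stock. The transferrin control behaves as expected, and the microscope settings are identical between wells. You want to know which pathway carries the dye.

Measure permeabilization in wells containing both toxin and drug, then repeat the assay with less toxin. An inhibitor can turn a sublytic dose into a damaging one, possibly adding signal through leakage or repair. A toxin-free transferrin control cannot reveal this. Support for the interaction is slim and concerns another toxin, so treat it as a possibility.

Set up vehicle, drug, toxin and combined wells across a toxin dilution series. Count propidium iodide-positive cells over total cells during uptake. Keep doses that stimulate uptake with less than about 5% permeabilization and no drug-related increase.

If the drug adds damage, reduce the toxin and compare at matched cytotoxicity. Switch inhibitors if no dose is usable.

At usable doses, express traces as fold change from baseline, divide by the matching toxin-free fold change, and compare areas within each experiment. Pair combined wells with drug-only wells.

If the drug adds no damage and still fails, injury is not the explanation. Claim independence only after several unrelated, validated perturbations also fail across doses in intact cells.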